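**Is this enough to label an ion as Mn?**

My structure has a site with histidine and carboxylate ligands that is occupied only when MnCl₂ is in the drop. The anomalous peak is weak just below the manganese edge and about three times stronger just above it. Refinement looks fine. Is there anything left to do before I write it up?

Yes. You have shown that some manganese is there, but a site shared equally with zinc gives about that same increase. Zinc you never added can even predominate where binding requires MnCl₂.

Get a fluorescence spectrum with a beam near 12 keV. On one crystal, repeat your manganese pair, collect at 9.60 and 9.70 keV for zinc, and straddle the edge of any other metal you see. Normalize the anomalous peaks to sulfur. A second jump means a mixed site. Until good data exclude the competitors, your label is provisional.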